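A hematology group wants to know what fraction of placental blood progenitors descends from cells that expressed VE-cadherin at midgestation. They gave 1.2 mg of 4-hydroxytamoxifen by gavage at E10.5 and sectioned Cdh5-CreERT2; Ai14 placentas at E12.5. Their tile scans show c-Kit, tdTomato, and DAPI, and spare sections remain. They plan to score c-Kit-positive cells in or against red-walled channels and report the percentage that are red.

The right ratio follows from which cells carry each signal. The pulse turns on tdTomato in fetal endothelium and its blood progeny, and also in sinusoidal trophoblast giant cells and MCT1-positive syncytiotrophoblast I. MCT4-positive syncytiotrophoblast II stays dark between these compartments. A red-walled channel can thus hold either maternal or fetal blood.

The giant cells also express c-Kit strongly. If P counts progenitors and G counts giant cells scored by mistake, the planned ratio is:

(red P + red G) / (P + G)

This blends two populations, so G must be removed without consulting the reporter. Restain, and accept only cells with c-Kit and nuclear RUNX inside fetal vessels identified by CD34 or Endomucin. On adjacent sections, image tdTomato with both MCT1 and MCT4 by confocal microscopy, since MCT4 alone misses the labeled trophoblast. The ratio then reduces to:

labeled fraction = red P / P

Expect around 70%. Support for this pattern is limited, so confirm it in each placenta. Because aortic endothelium is labeled too, the fraction does not establish that the progenitors arose in the placenta.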